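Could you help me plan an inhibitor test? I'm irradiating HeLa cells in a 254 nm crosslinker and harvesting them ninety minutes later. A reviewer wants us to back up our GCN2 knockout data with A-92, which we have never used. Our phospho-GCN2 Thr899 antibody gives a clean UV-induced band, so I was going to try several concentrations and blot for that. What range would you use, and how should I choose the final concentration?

The standard move is to increase the inhibitor until autophosphorylation disappears, but with A-92, Thr899 can stay phosphorylated after signalling to eIF2α has stopped. You might wrongly tell your reviewer that the compound failed, or use enough to induce eIF2α phosphorylation. I would do this instead.

1. Treat cells with vehicle or twofold steps from 1.25 to 20 µM, each with and without UV, and harvest at ninety minutes.
2. Blot for phospho-eIF2α Ser51, total eIF2α and a loading control, and work out each phospho/total ratio.
3. Subtract the unirradiated vehicle ratio from every irradiated ratio. Divide each drug result by the vehicle result to see how much induction survives.
4. Use the lowest concentration that leaves essentially no induction and does not raise the ratio without UV, even if Thr899 looks untouched.

Experience varies among labs, so run your irradiated knockout alongside to confirm this in HeLa. It should show comparable suppression. If it retains some induction through other kinases, aim for that level.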